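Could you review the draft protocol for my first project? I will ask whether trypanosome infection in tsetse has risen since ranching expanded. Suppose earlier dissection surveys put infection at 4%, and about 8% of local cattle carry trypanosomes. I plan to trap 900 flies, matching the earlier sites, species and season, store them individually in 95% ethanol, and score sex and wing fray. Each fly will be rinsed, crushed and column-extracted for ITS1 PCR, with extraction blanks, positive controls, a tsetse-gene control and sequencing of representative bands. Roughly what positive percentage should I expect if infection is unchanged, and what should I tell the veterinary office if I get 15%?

Your matching of sites, species and season, with sex and wing fray recorded, deals with the main sampling differences. Your blanks, tsetse-gene control and sequencing cover contamination, failed extraction and misidentified bands. Sampling error is also modest, at about 2.3 percentage points either side of 15%.

The difficulty is what goes into the tube. Rinsing cleans the outside, but crushing includes the gut and its blood meal, so an uninfected fly that recently bit an infected cow can give a true trypanosome band and pass every control. If, as a guess, a quarter to a half of trapped flies retain detectable cattle blood, 8% cattle prevalence adds about two to four points, taking 4% to 6–8%. If all did, you would approach 12%.

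Even that is not a ceiling. PCR detects light and immature infections that dissection misses, flies feed repeatedly, and the cattle figure may itself be an underestimate. If dissection found only half of established infections, the same blood-meal guess would give 10–12%, and poorer sensitivity could give 15%. Removing abdomens would reduce the blood signal, but it would also discard midgut infections and leave the sensitivity gap. Nor could you check afterwards, because ethanol kills the parasites whose movement the microscopist looks for.

So with unchanged infection you might see roughly 6–12%, possibly more, and that range rests on guesses. The risk of reporting a change of method as a rise in infection is serious enough to alter your protocol. Dissect the flies fresh, using the earlier surveys' organs and criteria, make that your primary comparison, and then preserve the tissues for PCR identification. If all you have is 15% from whole flies, tell the veterinary office that 15% contained trypanosome DNA, that this cannot be compared with the earlier 4%, and that it does not establish either a rise or an effect of ranching.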